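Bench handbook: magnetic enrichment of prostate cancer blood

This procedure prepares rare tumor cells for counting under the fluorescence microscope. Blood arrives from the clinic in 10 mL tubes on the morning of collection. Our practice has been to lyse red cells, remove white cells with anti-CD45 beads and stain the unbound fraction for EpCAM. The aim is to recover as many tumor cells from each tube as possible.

The unbound fraction holds only what the magnet spares. Tumor cells can acquire CD45 from leukocyte vesicles, so anti-CD45 beads risk removing them.

1. Deplete fresh samples using CD3, CD14, CD16, CD19, CD20 and CD56 instead, so CD45 alone removes nothing. Omit CD56 in neuroendocrine disease, where tumors express it.
2. Save both fractions, because some tumor cells also bear CD3, CD14 or CD16.
3. Stain both for EpCAM, CD45, pooled lineage markers, viability and nuclei. Set thresholds with healthy blood and fluorescence-minus-one controls to limit false positives.
4. Count live, nucleated, EpCAM-positive, lineage-negative cells with and without CD45, since either may be malignant. Exclude doublets.
5. Image bead-bound or lineage-positive cells that show EpCAM, ideally checking copy number, because only some are tumor cells.
6. Add those verified to the step 4 counts and divide by blood volume. Report subsets too, since only CD45-negative cells fit the conventional definition.
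7. Validate this untested bead adaptation with equal volumes of healthy blood and CD45-bearing tumor spikes, because ordinary spikes conceal the loss.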